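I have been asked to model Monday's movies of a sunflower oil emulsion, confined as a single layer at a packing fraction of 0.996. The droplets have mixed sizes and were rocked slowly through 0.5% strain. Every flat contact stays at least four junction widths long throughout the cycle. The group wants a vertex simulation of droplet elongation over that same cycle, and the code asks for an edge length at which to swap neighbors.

Does this setting need calibrating? It would if contacts were shrinking toward an exchange, because they can collapse with about one junction width of flat film left. Waiting for junctions to touch would then delay simulated yielding. Our contacts never get below four widths, however, so neither threshold is reached and both give the same shapes.

I will keep the usual junction center separation, ℓ = 2.0√((1−φ)/ρ), where φ is packing fraction and ρ is droplets per area. Then I will match the droplet sizes, apply the 0.5% cycle and compare elongations with the movies.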